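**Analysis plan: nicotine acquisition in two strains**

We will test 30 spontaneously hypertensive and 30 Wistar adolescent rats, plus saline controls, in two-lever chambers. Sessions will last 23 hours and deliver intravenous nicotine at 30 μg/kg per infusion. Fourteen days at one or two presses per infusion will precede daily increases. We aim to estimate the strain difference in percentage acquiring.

The obvious analysis would classify once, on day 14. However, some rats with considerable intake discriminate only during escalation, and counting them narrows this strain gap.

We will therefore escalate both early passers and high-intake rats missing only the 2:1 active-to-inactive ratio, using a prespecified intake cutoff and scoring window. Those subsequently reaching 2:1 will be late acquirers and contribute demand data.

Because retesting failures can only add passes, we will not assume the later count is truer. Our main table will give the gap under each count, alongside intake for all rats.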